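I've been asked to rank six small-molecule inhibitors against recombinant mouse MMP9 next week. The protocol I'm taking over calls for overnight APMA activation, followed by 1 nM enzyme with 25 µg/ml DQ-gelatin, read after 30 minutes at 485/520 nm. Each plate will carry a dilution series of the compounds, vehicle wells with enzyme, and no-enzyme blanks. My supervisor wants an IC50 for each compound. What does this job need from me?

Mouse MMP9 with a dye-quenched substrate makes me stop for a moment. The combination to watch is about 1 nM activated mouse enzyme on human DQ-collagen IV. There I would expect no usable signal, although the human enzyme works at that dose, and I could mistake an active preparation for a dead one.

My substrate is gelatin, though. Mouse MMP9 cleaves it, and 1 nM with a 30-minute reading is a workable starting condition. I can follow the protocol as written.

I'll activate the enzyme overnight at 37°C, lay out the dilutions with the same amount of vehicle in every well, and start the reactions with substrate. The vehicle and blank wells already on the plate give me the top and bottom of the assay window. For each dose I'll calculate:

Percent inhibition = 100 × [1 − (inhibited − blank) / (uninhibited − blank)].

Then I'll plot inhibition against log concentration, fit a dose-response curve for each compound, and hand over the six IC50 values in rank order.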